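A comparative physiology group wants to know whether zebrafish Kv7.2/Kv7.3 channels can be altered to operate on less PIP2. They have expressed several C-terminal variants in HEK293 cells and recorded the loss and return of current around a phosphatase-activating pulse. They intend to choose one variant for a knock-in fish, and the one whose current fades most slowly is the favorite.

Choose the variant from its absolute basal current and its response to coexpressed PIP5K, which raises PIP2. The reason follows from what an electrode measures.

Current density equals N × i × Po, the product of channel density, unitary current and open probability. Normalizing a trace discards its starting size and leaves only the time course. A variant that both gains and loses PIP2 sluggishly could fade slowly while being mostly closed at rest for want of lipid.

Extra PIP2 exposes that unused capacity. Provided N and i stay constant, they cancel in F = mean density with PIP5K / mean density without PIP5K, leaving the fold increase in Po. Measure F at a saturating voltage, using identical channel DNA amounts and subunit composition, with zebrafish wild type as the reference.

You want healthy basal current and a smaller F. Low current that rescues fully, with normal surface expression, indicates a greater PIP2 requirement however slowly it fades. Evidence for such reversals is narrow and may not extend to fish, so obtain an excised-patch diC8-PIP2 curve before making the line.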